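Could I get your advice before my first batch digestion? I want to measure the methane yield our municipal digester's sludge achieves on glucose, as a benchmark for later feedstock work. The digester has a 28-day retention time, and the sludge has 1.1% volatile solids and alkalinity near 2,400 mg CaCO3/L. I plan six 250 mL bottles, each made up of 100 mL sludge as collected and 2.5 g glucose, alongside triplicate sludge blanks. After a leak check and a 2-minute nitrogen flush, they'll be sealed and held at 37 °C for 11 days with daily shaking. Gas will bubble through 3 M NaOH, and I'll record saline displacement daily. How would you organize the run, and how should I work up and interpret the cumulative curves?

If your bottles were tight and your blanks normal, yet the yield came out wrong, I'd look at acid production, which neither check sees. Your 2.5 g of glucose is 14 mmol and can ferment to roughly 15–28 mmol of acid within a day or two. Each bottle has only 4.8 milliequivalents of alkalinity, and the methanogens in 1.1 g of volatile solids cannot keep pace. The pH will very likely fall to 5 or below. Fermentation also releases hydrogen, which passes through NaOH and would be counted as methane.

As planned, expect an early burst of gas followed by a plateau that reflects souring. I'd cut glucose to about 0.25 g per bottle, add about 0.4 g sodium bicarbonate to every bottle including blanks, and degas the sludge for a few days first. Use a spare bottle to check that pH stays above about 6.8 over the first two days, and check gas composition if possible. Subtract the mean blank, convert to dry gas at 0 °C and 1 atm, and divide by glucose mass. Continue until daily production stays below 1% of the total for three days. Healthy sludge should give roughly 300–340 mL/g, or 75–85 mL per bottle, against a theoretical 373 mL/g.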